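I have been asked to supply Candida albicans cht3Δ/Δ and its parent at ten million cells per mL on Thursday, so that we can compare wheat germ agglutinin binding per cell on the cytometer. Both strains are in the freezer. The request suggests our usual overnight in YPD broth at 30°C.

What catches my eye is the pairing of cht3Δ/Δ with YPD broth. There its cells stay joined, which would lower my counts and brighten each event. Poor agar should avoid that. I'll grow both strains on Winge plates (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for another 14 hours, then harvest directly into PBS and wash, skipping broth entirely. The evidence is only qualitative, so I'll compare cells per particle under the microscope before staining. My binding results will describe plate-grown cells only.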